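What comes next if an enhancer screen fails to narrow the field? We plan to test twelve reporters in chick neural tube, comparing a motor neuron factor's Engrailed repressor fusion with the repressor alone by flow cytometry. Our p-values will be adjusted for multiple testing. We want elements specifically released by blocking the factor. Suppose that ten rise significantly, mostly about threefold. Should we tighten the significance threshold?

**Best answer:** Chance hits are the obvious suspect, but your adjustment already limits those.

Notice instead that nearly everything would be responding alike to one perturbation. That can indicate a general shift in the cells, which is reproducible and so survives stricter statistics.

In chick retina, an Onecut1 repressor fusion can raise unrelated enhancers two- to fourfold, for reasons that may include increased differentiation. I would suspect something similar in your tissue, though it needs checking. If so, a tighter threshold could simply select your least noisy background responses.

Measure the shift next. Choose one or more enhancers from neural tube cell types that your factor does not control, in the same backbone and countable at harvest. An enhancerless vector may be too silent to serve. Run them beside the candidates under both effectors, with about four embryos per condition in two experiments. Keep only candidates whose significant fold increase clearly exceeds the references' in both, and label the others indistinguishable from background.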